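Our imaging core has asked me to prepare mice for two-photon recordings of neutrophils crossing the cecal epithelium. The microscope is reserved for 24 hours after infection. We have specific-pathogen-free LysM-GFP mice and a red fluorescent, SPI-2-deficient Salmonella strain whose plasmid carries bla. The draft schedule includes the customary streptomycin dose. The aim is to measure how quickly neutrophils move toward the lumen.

We could end up filming plenty of bacteria and hardly any neutrophils. After streptomycin, SPI-2 mutants can colonize well while barely inflaming the day-one cecum, even though SPI-1 works. The microbiota left by ampicillin supports early colitis more reliably. I will verify resistance and gavage 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before the oral 5 × 10^7 CFU. Since the evidence is narrow, I will rehearse with this reporter strain, requiring histological colitis and fecal lipocalin-2 well above 200 ng/g.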